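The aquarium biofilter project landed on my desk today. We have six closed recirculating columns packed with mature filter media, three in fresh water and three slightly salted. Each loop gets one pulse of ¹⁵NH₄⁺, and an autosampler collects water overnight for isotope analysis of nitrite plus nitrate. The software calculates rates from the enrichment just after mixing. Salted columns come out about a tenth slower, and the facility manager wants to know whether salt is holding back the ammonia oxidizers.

A closed loop is effectively a large bottle, and these biofilms are full of decomposing food that releases unlabeled ammonium. The ¹⁵N fraction of ammonium, F, can therefore fall overnight. If salt makes it fall faster, the software will report slower oxidation in every salted column, however smooth the traces look.

I will repeat the pulse and have the autosampler collect for ammonium isotopes too, at zero and three later times. For each column, I will use rate = ¹⁵N accumulation rate in nitrite plus nitrate / time-averaged F.

If that analysis is unavailable, I need matched runs with ¹⁵NO₂⁻ and unlabeled ammonium at both salinities. Taking f as nitrite's mean ¹⁵N fraction, nitrite oxidation is Δ[¹⁵NO₃⁻] / (f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation. Anoxic pockets could also consume nitrite, so I would trust this only if its lost label is recovered in nitrate.

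For now, I will tell the manager that these are apparent rates, which cannot separate salt inhibition from faster label dilution.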